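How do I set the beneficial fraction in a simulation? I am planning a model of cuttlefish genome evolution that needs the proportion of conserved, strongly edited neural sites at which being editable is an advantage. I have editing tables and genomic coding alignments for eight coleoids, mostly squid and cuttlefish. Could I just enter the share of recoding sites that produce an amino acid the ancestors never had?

That share measures history. Sites that regain an old residue can still benefit from editing, because earlier tolerance of G says little about present preference.

Before estimating anything, check whether your recoding sites fix G less often than your synonymous edited sites. Research groups disagree about the sign, so try other species subsets, then other ancestral editing definitions.

Work path by path, identifying ancestral sites from two or more edited species off the path, with at least one descended from its starting node. Tally recoding and silent sites above 10% editing as N and S, and below 5% as Nw and Sw. With no advantage to editability, at least NG = N − S × Nw/Sw prefer G.

The predicted number of substitutions is (N − NG) × RN + NG × RS. Estimate these nonsynonymous and synonymous A-to-G rates from unedited adenosines of matching conservation in edited genes, on each side of a 200-base distance cutoff. Draw a million null totals, including sampling error, and find the fraction no greater than yours.

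If adaptation accounts for an entire deficit, with no contribution from local constraint, roughly a tenth to two fifths is a plausible range to explore. Use that range only if your deficit holds across these checks, trees and editing thresholds. Otherwise, leave the parameter free and include zero.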